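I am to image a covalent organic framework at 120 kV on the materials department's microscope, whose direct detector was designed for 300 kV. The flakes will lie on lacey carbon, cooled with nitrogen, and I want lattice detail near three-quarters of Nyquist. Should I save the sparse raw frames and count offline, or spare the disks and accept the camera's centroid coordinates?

The second route reduces each patch of signal to its average position, irreversibly. An average finds the origin when the spread is balanced, but a faint extension on one side pulls it off, since distant signal has leverage.

My patches are the charge left by single electrons. At 120 kV a sensor like this may record many large ones, probably because backscattering adds a weak tail. Their centroids would blur the finest fringes, and I might call a well-ordered framework disordered.

On the detector model for which this is known, the brightest pixel clearly beats the centroid for events of five or more pixels, and keeping the whole footprint is better still. For our camera that is only a suspicion, and I need raw frames to settle it.

So I'll save them, correct the gain, threshold, and group connected pixels. Events under five pixels will keep their centroids, while each larger event of N pixels will add 1/N to every pixel. I'll check the cutoff and ranking by comparing lattice signal-to-noise for each size and rule, with equal counts and identical alignments.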